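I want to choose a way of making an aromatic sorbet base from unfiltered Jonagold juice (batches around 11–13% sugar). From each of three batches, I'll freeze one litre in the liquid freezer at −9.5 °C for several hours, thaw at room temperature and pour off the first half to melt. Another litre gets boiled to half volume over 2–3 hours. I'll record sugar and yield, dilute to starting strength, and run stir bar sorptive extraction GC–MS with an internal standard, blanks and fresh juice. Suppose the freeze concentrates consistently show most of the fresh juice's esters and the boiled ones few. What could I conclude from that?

Following the esters through freezing, they are excluded from the ice along with the sugar and drain out in the early melt. Some stay in liquid trapped in the discarded ice, and some may bind to pulp, evaporate or be hydrolysed by juice enzymes during thawing. Finding most of them at near fresh levels would show that those losses are modest relative to sugar. During hours of boiling, they leave readily with the steam, so heavy loss is expected.

The stir bar could mislead you if the two liquids released esters differently. However, diluting to starting strength matches the sugar, and your internal standard should cover much of the remaining effect of altered pulp and pectin. What is left is very unlikely to mimic the disappearance of most esters.

You could conclude that freeze concentration preserves this juice's fresh, fruity esters much better than boiling and is the better choice for an aromatic base. Because you dilute to equal sugar, the comparison gives ester retention per unit of sugar, so use your sugar and yield figures to see how much is sacrificed with the ice. A tasting of the finished sorbet will tell you how much the difference matters to flavour.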